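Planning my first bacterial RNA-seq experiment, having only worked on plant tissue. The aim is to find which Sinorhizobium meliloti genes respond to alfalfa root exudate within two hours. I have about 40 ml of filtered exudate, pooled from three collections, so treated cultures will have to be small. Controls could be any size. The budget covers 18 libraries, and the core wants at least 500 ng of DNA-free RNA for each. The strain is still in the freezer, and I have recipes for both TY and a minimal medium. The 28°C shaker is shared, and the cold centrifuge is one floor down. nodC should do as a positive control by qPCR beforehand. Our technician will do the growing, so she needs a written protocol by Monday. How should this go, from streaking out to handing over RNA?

I'd compare exudate with mock at 30 and 120 minutes, using four replicates (16 libraries). Keep controls equally small so aeration matches.

- Streak on TY and allow three days at 28°C, then grow four single-colony TY starters.
- Wash, dilute into minimal medium and grow overnight to OD600 0.3.
- Split each into four 5 ml cultures in 50 ml glass flasks. Add 0.5 ml exudate or plant-free collection solution.
- Harvest into two volumes of RNAprotect Bacteria, which allows room-temperature spinning, and freeze pellets at -80°C.
- Lyse with lysozyme, column-purify and DNase-treat. Expect several micrograms, and check integrity and no-RT qPCR.

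Pilot this with nodC first, doubling the exudate if induction is weak, and freeze the remainder in aliquots. Request bacterial rRNA depletion, since poly(A) selection won't work.

Specify glass for starters and overnights too. Plastic can raise a gene's baseline, though it may not in Sinorhizobium, so check any disposables against glass in the pilot.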